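Dear student,

Until enough time has passed, something slow looks exactly like something that will never happen.

Mice with severe nerve disease close their hindlimbs as soon as they are lifted by the tail. Mildly affected mice may take minutes, possibly because they must tire first, so a test lasting seconds misses them.

Likewise, an enzyme that bursts bacteria quickly clears a cloudy suspension. A weakened variant may do little for an hour and then clear it well, although a short run would label it inactive. Both tests take their deadline from the quickest cases.

Now to your plan.

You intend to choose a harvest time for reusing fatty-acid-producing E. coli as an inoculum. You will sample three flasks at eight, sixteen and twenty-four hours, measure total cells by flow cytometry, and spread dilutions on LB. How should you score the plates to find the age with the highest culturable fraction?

You too are waiting for an event whose timing may vary. A visible colony is your limb closure or clearing, and product-stressed cells can need about five days to make one, probably because injury postpones growth. An overnight count would penalise whichever harvest recovers slowest, even if it holds the most survivors.

Make a provisional count after a night at 37°C. Then keep the plates at room temperature, protected from drying, and mark newcomers daily for at least five days. Establish the endpoint separately for each culture age, requiring two consecutive days without additions, and only then divide colony-forming units by total cells.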